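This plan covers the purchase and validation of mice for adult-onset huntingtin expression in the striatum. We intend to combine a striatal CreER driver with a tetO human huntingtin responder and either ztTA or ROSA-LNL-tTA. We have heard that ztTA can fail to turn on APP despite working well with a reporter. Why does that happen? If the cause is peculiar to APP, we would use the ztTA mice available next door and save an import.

The cause is unknown. With tetO-APP under CaMKIIα-CreER or Thy1-CreER, ztTA gives no detectable human APP in young adult cortex, whereas ROSA-LNL-tTA gives two to three times endogenous total APP. A defective or silenced stock remains one possibility. Nothing shows that the failure is peculiar to APP, and the ranking has not been established for huntingtin. We will therefore import ROSA-LNL-tTA as our first candidate and make expansion depend on the following analysis.

1. We will breed the complete cross and allocate about four triple heterozygotes to tamoxifen and four to no induction, with nontransgenic littermates as controls.
2. Induction will begin at eight weeks, using fresh tamoxifen at 180 mg/kg intraperitoneally on each of five days. Numbers will allow for mortality of roughly ten percent.
3. Striatum will be collected 14 days after the first injection. About 30 μg of RIPA-extracted protein will be blotted for human huntingtin, total huntingtin and a loading control, on a gel suited to the construct's size. Every blot will include a positive lysate.
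4. The primary outcome will be human huntingtin in induced versus uninduced triples. Reporter fluorescence will not count as evidence of either expression or leak. Fold expression will be total huntingtin over loading control, divided by the nontransgenic mean of that ratio.
5. Expression in uninduced triples will prompt a test of mice without CreER.
6. Signal in the positive lysate alone will prompt repeat genotyping and PCR for stop-cassette excision. If the cassette remains, we will review induction and the driver. If it is gone, we will assess tTA and the responder, or repeat the pilot with a fresh ztTA stock.

We will order only enough breeders for this pilot now, and expand when striatal huntingtin is both induction-dependent and sufficient for the study.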